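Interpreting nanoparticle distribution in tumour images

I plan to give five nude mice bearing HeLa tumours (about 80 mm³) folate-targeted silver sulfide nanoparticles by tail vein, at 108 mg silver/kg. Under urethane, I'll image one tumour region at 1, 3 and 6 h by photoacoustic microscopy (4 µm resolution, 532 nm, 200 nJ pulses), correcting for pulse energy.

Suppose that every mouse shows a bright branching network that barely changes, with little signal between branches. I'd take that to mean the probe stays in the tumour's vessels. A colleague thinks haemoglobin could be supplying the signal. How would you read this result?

Photoacoustic microscopy detects whatever absorbs the pulse, and haemoglobin absorbs very strongly at 532 nm. This wavelength, at about your resolution and pulse energy, is routinely used to image vessels without any contrast agent. An uninjected tumour should therefore also show a bright, stable branching network with dark gaps.

Could the probe outshine the blood? Your dose puts roughly 2 mg of silver into about 1.5 mL of blood in a 20 g mouse. Even before any clearance, that would probably absorb considerably less than blood itself, whose absorption coefficient here is roughly 200 per centimetre. Particles that had leaked into the tissue could be too dilute to show on the same intensity scale, so dark gaps do not exclude extravasation. An unchanging signal from 1 to 6 h is also just what haemoglobin would give. Correcting for pulse energy does nothing to separate the two absorbers, and five mice would simply reproduce the same background.

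To locate the probe, image in the near infrared, where it still absorbs and blood is far weaker. Include a pre-injection scan of the same region and vehicle-injected mice, ideally with several wavelengths for unmixing. Particle localisation in sections stained for CD31 would test vascular confinement directly.

Your colleague is very likely right. I would read these images as a map of the tumour's blood vessels, which cannot tell you whether the probe stays inside them.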